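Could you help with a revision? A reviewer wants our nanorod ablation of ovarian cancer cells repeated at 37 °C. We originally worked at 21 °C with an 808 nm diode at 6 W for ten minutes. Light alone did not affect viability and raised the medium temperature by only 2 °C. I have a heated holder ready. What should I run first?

Run particle-free cells in that holder at 0, 0.6, 1.2, 1.8, 2.4 and 3 W, deliberately starting at a tenth of your setting. Assume 6 W is now damaging: tolerance can fall some three- to fivefold at 37 °C. Thermal dose estimated from your medium can hide this, possibly because the cells get hotter. That range is only loosely established, so measure 24-hour viability and cell counts against equally warmed, unirradiated wells. Do the revision below the first decline, at a power retaining 90% viability across three experiments.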